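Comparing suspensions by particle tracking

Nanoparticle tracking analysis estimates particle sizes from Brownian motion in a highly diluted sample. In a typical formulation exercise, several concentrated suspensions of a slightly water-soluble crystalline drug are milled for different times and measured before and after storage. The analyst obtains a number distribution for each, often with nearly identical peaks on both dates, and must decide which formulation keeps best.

An unchanged peak shows only that the commonest particles remain similar. Rare micron-sized needles may settle or never enter the tiny observed volume. Small particles are more soluble and feed these crystals, so the most finely milled formulation may deteriorate first, especially when warm. Good zeta potential and easy redispersion do not exclude this growth.

Ranking therefore begins with optical microscopy. Redisperse each fresh suspension and examine it undiluted at 200× and 500×, covering a fixed number of fields without letting the slide dry. Needles longer than 2 µm constitute an initial failure. Store the other batches sealed for ten days at room temperature and 40 °C, then repeat the examination. Reject any with needles, however stable the tracking results.

Choose among the remainder, and confirm the choice in new preparations and the final vehicle. If nothing passes, try gentler milling and more steric polymer. The size at which risk rises is poorly established and must be checked for each system. Ten days without needles does not establish shelf life.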